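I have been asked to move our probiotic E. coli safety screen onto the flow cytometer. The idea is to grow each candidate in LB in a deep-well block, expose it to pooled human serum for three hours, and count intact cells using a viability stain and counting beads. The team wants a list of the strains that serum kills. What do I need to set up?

Each event I count will be a cell whose fate in serum depends partly on how I grew it. By colony counts, Nissle 1917 dies after LB but multiplies after M9 glucose, and changing the detector won't expose what LB hides. I'll therefore grow every candidate in both LB and M9 with 0.5% glucose and 1 mM thiamine, shaking for 24 hours at 37 °C. Since my readout is new, I'll check Nissle's reversal against plates first. Anything that survives from either medium stays off the list and gets marked potentially serum resistant.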